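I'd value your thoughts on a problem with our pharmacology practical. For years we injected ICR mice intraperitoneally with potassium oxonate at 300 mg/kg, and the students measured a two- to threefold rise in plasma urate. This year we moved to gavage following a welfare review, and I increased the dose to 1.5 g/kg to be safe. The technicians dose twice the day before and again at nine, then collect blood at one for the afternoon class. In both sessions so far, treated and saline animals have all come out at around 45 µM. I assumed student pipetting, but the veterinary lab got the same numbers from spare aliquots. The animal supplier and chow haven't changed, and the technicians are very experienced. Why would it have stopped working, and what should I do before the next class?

Most likely it is the switch to gavage. In ICR mice on standard chow, one to three days of oral oxonate alone can leave plasma urate near saline levels four hours after dosing, even at 1.5 g/kg. Oral oxonate is poorly absorbed and partly degraded by stomach acid, so enough uricase probably stays active to clear the urate. Inhibition is also brief, so you may be missing an earlier rise. Oral results vary between labs, so check in your own mice.

The other possibility is the preparation. At 10 mL/kg your dose is 150 mg/mL, far above its solubility, and in saline it will settle quickly however skilled the technician. Make it fresh in 0.5% carboxymethylcellulose and stir between animals. The veterinary lab has cleared the students, and 45 µM is a believable normal value.

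One fix is to add 1.5 g/kg inosine, a urate precursor, to each oxonate dose. Dose the evening before and at nine, keep the one o'clock bleed, and plan for roughly 120 µM. Oxonate alone at 250 mg/kg daily for seven days can raise urate in Kunming mice, but with kidney injury, which makes it a poor fit for your class.

Before the next class, and with approval, pilot vehicle, oxonate, inosine and the combination with three mice per group, bleeding at one, two and four hours after the last gavage. If oxonate alone gives a useful early rise, skip the inosine and time the last dose so the bleed catches it. If everything is flat, suspect absorption or the powder, and try a fresh lot. Have the blood chilled and spun promptly, as urate forms in standing mouse blood and can blur the difference.

If gavage still fails, take the pilot data to the welfare committee, since one injection may well be less burdensome than repeated large gavages. Either way, freeze aliquots from a successful run at −80 °C so the class has verified samples. If time is too short, plasma spiked to about 120 µM, and labeled as such, will serve.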